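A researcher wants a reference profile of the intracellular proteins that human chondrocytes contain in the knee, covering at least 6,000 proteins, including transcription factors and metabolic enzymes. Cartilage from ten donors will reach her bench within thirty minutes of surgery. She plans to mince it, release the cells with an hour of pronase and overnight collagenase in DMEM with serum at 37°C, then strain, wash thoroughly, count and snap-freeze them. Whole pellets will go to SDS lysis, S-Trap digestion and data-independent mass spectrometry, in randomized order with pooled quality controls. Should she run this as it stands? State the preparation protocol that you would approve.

The target is what chondrocytes contain in the knee, so I need to ask where that could change. Thirty minutes of transport is short for most proteins. Thorough washing should remove most serum and enzyme, and the lysis, randomization and pooled controls look sound.

That leaves the overnight digestion. These cells stay alive while losing their matrix and moving from low oxygen and high osmolarity into air, serum and rich medium. Abundant, stable proteins may shift little, but many transcription factors turn over within hours, and induced enzymes have time to accumulate. I think substantial distortion of those proteins is likely. All ten donors would share it, so the data could look highly reproducible.

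Could she simply pulverize frozen cartilage? That preserves the native state, but cells occupy only a few percent of the tissue, and collagen and aggrecan would probably put 6,000 intracellular proteins out of reach. A shorter digest still allows stress responses, while blocking translation lets unstable proteins decay. She needs to stop the cells responding before separating them from the matrix.

Light formaldehyde fixation should do that, and hot SDS extraction with S-Trap is compatible with fixed material. My main uncertainty is yield, because crosslinked matrix digests more slowly and proteases may enter fixed cells.

I would therefore not approve the plan as written. I would have her slice the cartilage thinly on arrival, fix immediately in about 1 to 2 percent formaldehyde for 30 minutes, quench and wash. She should then release cells with purified collagenase, without serum or pronase, and strain, wash, count and freeze them. Heating in SDS and Tris at 95°C for about an hour would precede her planned analysis. Before committing ten donors, she should pilot one specimen to confirm cell recovery and 6,000-protein depth.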